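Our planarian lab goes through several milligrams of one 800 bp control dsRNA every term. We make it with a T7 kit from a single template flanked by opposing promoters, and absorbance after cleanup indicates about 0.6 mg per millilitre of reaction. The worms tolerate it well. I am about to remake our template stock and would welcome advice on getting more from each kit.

Use this opportunity to redesign it. Polymerases approaching each other on one template appear to hinder transcription, and remaking the same stock would preserve that handicap. Sending them apart usually raises yield about three- to sevenfold.

Put a 225 bp spacer in the middle of the new insert, with a T7 promoter pointing away from it on either side. Follow each promoter with a copy of your control sequence and then three terminators oriented to stop that polymerase. Both copies must run the same way along the plasmid, or their transcripts cannot pair. Confirm both after cloning.

Cut the backbone and incubate 250 fmol per 20 µL at 37°C for two hours. Digest with DNase and RNase T1 before cleanup, since the terminators' purity advantage depends on removing their tails.

Micrograms recovered equal A260 × 46.5 × dilution factor × millilitres of sample. Long targets can also give short duplexes, so correct for the full-length fraction on a native gel. Few targets have been examined, so run your old stock alongside once.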